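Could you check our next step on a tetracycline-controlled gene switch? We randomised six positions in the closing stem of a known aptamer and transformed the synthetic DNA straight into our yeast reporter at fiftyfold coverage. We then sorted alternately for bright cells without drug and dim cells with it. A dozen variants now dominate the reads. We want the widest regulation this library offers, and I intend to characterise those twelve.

The usual course is to pursue the enriched variants, and its weakness is that enrichment may demand something besides regulation. Selection on a capture oligonucleotide, for instance, discards RNAs whose fold hides the docking site, which is why a parallel column selection can pay off. Your library went directly into yeast and was sorted on expression, so it never faced a hybridisation filter. Go ahead with the twelve. Retransform each, normalise to a constitutive fluorophore, and rank them by expression without tetracycline divided by expression with it.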